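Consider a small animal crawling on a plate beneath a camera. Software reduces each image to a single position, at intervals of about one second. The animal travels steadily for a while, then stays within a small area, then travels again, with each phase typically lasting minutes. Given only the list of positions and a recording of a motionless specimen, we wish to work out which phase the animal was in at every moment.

Persistent phases observed indirectly suggest a hidden Markov model. Its ingredients follow from how the positions arise.

At low speed, position error dominates heading, and in worms large turns are mostly reversals. We therefore replace turning angle with r = 1 when v₁·v₂ < 0. Acceleration is |v₂−v₁|/Δt, or |v₂+v₁|/Δt at reversals to avoid counting them twice. We keep it because it correlates with speed mainly during dwelling. Values below the motionless specimen's noise mean little, so we transform speed and acceleration by asinh(value/noise), obtaining x.

Now let the switching probability be Δt/τ. Leaving a state and returning costs about 2 ln(τ/Δt) in log probability, or 23 for one-second frames and τ = 86,400 s. For unit-scale Gaussians centered at 0 and 2, a reading y supplies log evidence 2(y−1), which grows without limit. One jerk or tracking error at y = 15 supplies 28 and buys a false bout.

Such frames behave as though the variance itself fluctuates. Averaging a Gaussian over gamma-distributed precision gives Student's t. Including a reversal probability p, we obtain

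P(x,r) ∝ pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/ν)^(−(ν+2)/2),

where q = (x−μ)ᵀS⁻¹(x−μ), ν = 5, and S = C(ν−2)/ν for state mean μ and covariance C. In our one-dimensional example, a unit-scale t gives log evidence below 1. With C shared, the states' tails match, so extreme readings favor neither strongly.

To estimate the parameters, fit one state and split it into slightly slower and faster copies. Run forward-backward, update p, μ and C as posterior-weighted moments, and repeat with C pooled and transitions fixed. Learning transitions too early would let false bouts cheapen further switches. Finish with one unconstrained pass.

Since switches now require consecutive evidence, refitting time-shuffled data should largely eliminate them. For the same reason, real events lasting a frame or two will be missed, and durations depend on τ, which must be varied and reported.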